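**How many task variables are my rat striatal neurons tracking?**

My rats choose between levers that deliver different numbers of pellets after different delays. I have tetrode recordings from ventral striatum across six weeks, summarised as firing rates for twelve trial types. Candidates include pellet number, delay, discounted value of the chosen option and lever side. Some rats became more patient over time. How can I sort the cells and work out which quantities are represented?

A quick answer based on the best cluster-to-variable score would probably leave out quantities your neurons really encode. Discounted value correlates with amount and delay, so their clusters can fuse. Changing patience spreads the value cluster, and the score's chance correction works against extra variables.

Get the number from regression: keep adding variables while each accounts for at least a further 5% of responses. Then use clustering to ask which set of that size fits best.

1. Combine only sessions with the same trial types and similar discounting. Split bimodal groups and remove outlying sessions.
2. Subtract the mean from every trial-averaged response and candidate vector, and rescale to length one. Look at dot products between candidates to spot pairs at risk of fusing.
3. Append a sign-flipped copy of each response if both coding directions are plausible.
4. Obtain partitions U from spherical k-means, trying odd and even cluster counts.
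5. For every candidate combination, obtain V by giving each response to the signed variable with the highest cosine similarity.
6. Calculate adjusted mutual information: AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). MI means mutual information, E[MI] its chance level and H entropy. Take a size-weighted average over pools.
7. Plot the entire grid and jackknife it. Settle beforehand whether two-cluster solutions count, because flipping can create them.
8. Show the top combination at each size and the variables that recur between pools.

If AMI peaks below the regression count, that alone doesn't show the remaining variables are absent. Don't apply a fixed multiplier either, as the evidence is limited and may not transfer to striatum. Build artificial populations with known variables and your own correlations, noise and drift, and measure the loss.

Finally, compare your clustering against simulated populations without categories. If it is no stronger, your selected variables don't define cell types.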